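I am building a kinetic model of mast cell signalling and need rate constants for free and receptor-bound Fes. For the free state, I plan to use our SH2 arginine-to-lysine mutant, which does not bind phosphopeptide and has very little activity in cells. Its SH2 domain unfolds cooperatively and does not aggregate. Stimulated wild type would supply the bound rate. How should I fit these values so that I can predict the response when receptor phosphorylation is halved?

Your prediction hinges on whether the mutant behaves like unliganded wild type. The Fes SH2 domain activates the kinase through direct contact, and a pocket substitution can perturb that surface while remaining folded. You could therefore underestimate the free rate and exaggerate receptor dependence. The evidence for this is narrow, so check your particular substitution before fitting.

1. Define the contact residues from active Fes, since an inactive arrangement may use another surface.
2. Purify both SH2 domains with ¹⁵N labelling. Acquire ¹H-¹⁵N HSQC spectra without any ligand, at the same pH, salt, temperature and concentration. Use ¹³C/¹⁵N-labelled protein if you need backbone assignments.
3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] from each residue's proton and nitrogen shift differences. Good peak dispersion shows only folding. Take the nearly stationary majority as background, and flag values about two standard deviations above it, along with lost peaks.
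4. Map the flags onto the structure. This is the deciding step. Pocket-only changes support using the mutant for your free rate. Interface changes make it a doubtful substitute, although shifts also reflect nearby charges and do not prove weakened contact in full-length Fes.
5. If the interface is affected, screen other pocket substitutions likewise, or measure purified wild-type activity with and without saturating phosphopeptide.
6. Test the contact itself with a bulky substitution or charge reversal, confirm unchanged peptide affinity, and measure activity. Start on the SH2 side, because kinase mutations may harm catalysis directly. Adjacent charges may need reversing together.
7. For a salt bridge, reverse the partner charge too. Recovered activity strongly supports the contact and argues against misfolding.

Fit the free rate from a selective mutant or from ligand-free wild type. Until you have either, run the model with binding explaining anywhere from none to all of the activity gap, and report that range of predictions.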